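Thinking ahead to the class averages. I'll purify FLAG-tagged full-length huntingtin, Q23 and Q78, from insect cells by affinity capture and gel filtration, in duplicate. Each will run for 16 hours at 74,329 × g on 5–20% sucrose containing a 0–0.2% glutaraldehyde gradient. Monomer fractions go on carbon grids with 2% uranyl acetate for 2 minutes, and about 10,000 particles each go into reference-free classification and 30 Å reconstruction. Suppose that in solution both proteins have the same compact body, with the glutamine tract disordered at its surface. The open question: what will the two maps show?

Let's begin with what makes the contrast. We see where protein excludes uranyl stain, and averaging keeps only features that occupy the same place in many particles. Q78 adds 55 glutamines, about 7 kDa on roughly 350 kDa, or 2%. Even packed into a ball, that would be only about 25 Å across. Spread over many positions and penetrated by stain, it should fade into the background.

Could glutaraldehyde manufacture the shape? It can trap a flexible protein in a compact state, but we have supposed that the body is already compact. To change our answer, it would need to move domains by a few nanometres, and differently in the two proteins. Gradual fixation during sedimentation mostly links groups that are already close, and the extra glutamines add no reactive amines. Pinning the tract's flanks at assorted sites would still give a blur. Fixation is therefore unlikely to create a difference, and taking monomer fractions removes most cross-linked oligomers.

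We should also allow for flattening on carbon, uneven stain and preferred orientations. These can distort both maps, and can vary enough between grids to produce a small bump in a difference map. Our duplicates give us the yardstick: a Q23 versus Q78 difference must recur and exceed the difference between two preparations of the same protein.

So we expect two essentially indistinguishable maps, each showing the same compact, lobed body, roughly 100–130 Å across, with no reproducible density for the glutamine tract or FLAG tag. The class averages should match view for view as well. We would see the same thing if the tract were absent altogether, so we should confirm the constructs' identities independently. The maps will support a shared overall architecture at 30 Å, but they will not locate the tract, demonstrate its disorder or exclude finer structural changes.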